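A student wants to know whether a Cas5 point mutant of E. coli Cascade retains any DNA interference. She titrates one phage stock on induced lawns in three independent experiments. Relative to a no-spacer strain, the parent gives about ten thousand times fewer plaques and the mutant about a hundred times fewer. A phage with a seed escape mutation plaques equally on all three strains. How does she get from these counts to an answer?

Each plaque begins with one infectious particle, so titre equals plaques divided by the product of plated volume and dilution fraction. Dividing the mutant titre by the no-spacer titre cancels stock concentration and gives the efficiency of plaquing.

Repeated infection cycles can apparently hide weak defence, so a ratio near one would call for a plasmid transformation test. Here the ratio is reproducibly about 0.01, and the escape phage shows that the reduction is target-specific. Nothing has been hidden. She can report from the plaque counts that the mutant retains interference, with less protection than its parent.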